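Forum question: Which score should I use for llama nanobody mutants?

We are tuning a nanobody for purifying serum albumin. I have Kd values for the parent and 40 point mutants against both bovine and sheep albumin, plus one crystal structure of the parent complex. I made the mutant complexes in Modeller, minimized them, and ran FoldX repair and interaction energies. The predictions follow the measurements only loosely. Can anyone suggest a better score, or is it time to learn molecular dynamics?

Best answer: Keep FoldX for now and rebuild your structures. So far you have tested Modeller and FoldX together, and either could be responsible. Moving to Rosetta models can as much as double a score's correlation, even from the same crystal template.

Your precautions don't rule this out. Minimization only relaxes a structure locally, side-chain repair leaves the backbone alone, and averaging would preserve any error the models share. Narrow conformational sampling may be the cause, but that is unproven.

1. Set some mutants aside for a final check. Build about 20 models of every complex, parent included, in both Modeller and Rosetta, with the same template and subsequent minimization. This step matters most.
2. Run FoldX, a statistical potential and MM-GBSA on both sets, keeping each score's own preparation. Average over each complex's models and correlate with ΔG = RT ln Kd, with Kd in molar units.
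3. Plot correlation against the number of models averaged, bootstrapping models for error bars. Ten usually give most of the benefit, but add more if the curve is still climbing. Compare the ensembles' diversity by pairwise heavy-atom RMSD.
4. Inspect each albumin separately before pooling. Antigen-dependent offsets can even flip the sign of a pooled correlation.
5. Find your noise ceiling. Add independent Gaussian errors, sized to your assay's uncertainty, to two copies of the measured ΔG values, correlate them, and repeat many times.
6. Compare builder and score pairs by bootstrapping over mutants, then confirm the winner on those you set aside.

Do this before simulating unbinding, which costs far more and may do no better. Refitting energy weights needs training data and can produce unphysical values.

The evidence comes from a single antibody system, so let your own comparison decide. Mutants that bind in a new orientation may need docking. Even a good pair will miss often, so express a large, varied panel.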